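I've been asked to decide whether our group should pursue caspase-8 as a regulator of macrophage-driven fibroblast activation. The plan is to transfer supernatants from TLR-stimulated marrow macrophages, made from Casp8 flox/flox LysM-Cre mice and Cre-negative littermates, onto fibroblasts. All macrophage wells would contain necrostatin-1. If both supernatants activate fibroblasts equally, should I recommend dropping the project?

I couldn't trust that negative. Necrostatin-1 suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses, so it could erase the difference we're transferring. We may not need it, since this genotype can yield deficient macrophages in 100 ng/mL M-CSF without rescue. Labs differ on that, so I'll first check viable yield, deletion by PCR and blot, and LDH release. If those are acceptable, I'll collect inhibitor-free supernatants and keep the drug in a parallel arm. The project stays open until I have that comparison.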